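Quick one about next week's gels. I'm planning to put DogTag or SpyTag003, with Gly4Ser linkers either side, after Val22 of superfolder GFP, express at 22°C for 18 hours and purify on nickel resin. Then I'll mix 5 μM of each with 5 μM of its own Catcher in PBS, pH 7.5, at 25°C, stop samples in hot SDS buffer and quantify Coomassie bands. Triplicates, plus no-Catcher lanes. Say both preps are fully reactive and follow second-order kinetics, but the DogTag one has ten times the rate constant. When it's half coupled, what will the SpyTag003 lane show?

Each Catcher forms an irreversible isopeptide bond with its tag, and that bond survives hot SDS, so the gel records how much had coupled when you stopped the reaction. Because tag and Catcher start at the same concentration, they run down together and the reaction slows more than a simple exponential would. The fraction coupled is kCt/(1 + kCt), where k is the rate constant, C is the starting 5 μM and t is time.

One could ask whether inserting a tag and linkers after Val22 disturbs the barrel or dims the chromophore. For that to upset your comparison, it would have to leave some protein unable to react, or affect the signal you measure. You've stipulated that both preps are fully reactive, and any effect of the loop on speed is already included in the rate constants. Coomassie stains the denatured protein regardless of how brightly it fluoresced, so a dimmer GFP wouldn't change the result.

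When DogTag is half coupled, its kCt equals 1. At the same moment, the SpyTag003 value is 0.1, so its coupled fraction is 0.1/1.1, or about 9%. That is roughly 0.45 μM conjugate, with 4.55 μM each of free GFP and free Catcher remaining, compared with 2.5 μM of all three species in the DogTag reaction.

The SpyTag003 lane will therefore show a faint conjugate band at roughly 40 to 45 kDa, a little under a fifth as strong as the DogTag conjugate, above two strong starting bands. Its free GFP band will retain about 91% of the intensity in the no-Catcher lane, and it will need ten times as long as DogTag to reach half coupling.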